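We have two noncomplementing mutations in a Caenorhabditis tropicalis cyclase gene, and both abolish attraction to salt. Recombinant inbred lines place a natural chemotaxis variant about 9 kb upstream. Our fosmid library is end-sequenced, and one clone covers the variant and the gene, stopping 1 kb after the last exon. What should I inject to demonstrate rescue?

Inject overlapping fosmids that together extend roughly 25–40 kb beyond each end of the gene. Keep the downstream flank long despite the upstream variant, and include all of any neighbor containing the mapped interval. Your lines reveal only sites where the parents differ. Essential elements common to both could lie well outside your single clone, whereas overlapping clones can recombine in the array and supply them.

Use about 10 ng/µL of each fosmid plus a fluorescent marker. At the same time, make lines with each fosmid alone, a compact gene fragment and only the marker. Run at least three chemotaxis assays on each of at least three independent lines per mixture.

Should rescue require the combination, pare back each end to locate what matters, and confirm that breaking the cyclase gene eliminates rescue. Should everything fail, try a broader span or complex genomic carrier DNA. This range derives from just one C. elegans gene, and your trimming may show that far less is enough.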